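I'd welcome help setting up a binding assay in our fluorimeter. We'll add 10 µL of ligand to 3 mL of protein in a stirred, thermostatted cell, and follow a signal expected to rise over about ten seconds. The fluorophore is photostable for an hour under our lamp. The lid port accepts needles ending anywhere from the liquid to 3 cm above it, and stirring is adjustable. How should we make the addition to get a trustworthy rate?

Most people would ask about bleaching first, but an hour's stability is ample for so brief a trace.

What catches my eye is that a small addition could be either laid on the liquid or dropped into it. These can mix very differently. The likely explanation is that momentum takes a falling drop down into the circulation, which then distributes it if the stirring is vigorous enough. Ligand left on top would reach your light path gradually, and you could report that delay as slow binding.

For a few millilitres of aqueous ethanol in a round flask, falling about 3.5 cm makes mixing five to eight times quicker, whereas twice the stirrer speed makes it three to five times quicker. With sluggish stirring, the fall stops helping. Your cell and buffer are different, so take those figures as grounds for testing height and speed together.

Fix the needle at 0, 1.5 and 3 cm from the surface, and try each at low, medium and high speed. Add free fluorophore to buffer, so that only mixing can delay the signal, and time how long it takes to stay within 5% of its final value. Repeat each condition at least four times. Choose a pairing that reliably settles in about a second or less without bubbles, and lock it for the assay. If none does, use stopped flow.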